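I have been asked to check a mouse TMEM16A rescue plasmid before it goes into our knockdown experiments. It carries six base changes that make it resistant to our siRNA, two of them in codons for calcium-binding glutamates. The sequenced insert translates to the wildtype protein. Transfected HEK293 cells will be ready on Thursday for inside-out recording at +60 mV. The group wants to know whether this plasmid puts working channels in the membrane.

My first decision is the positive control. If those glutamates had become alanines or arginines, I could not trust high calcium, since a damaged site can leave a working channel shut at 10 mM, and strontium suffers likewise. I would want the activator least affected by the mutations. That would be millimolar cadmium, even though it is roughly a thousand times less potent than calcium on wildtype.

But the translation is wildtype, so all six changes are silent and both glutamates are still there. The amount of protein could differ, but its calcium site is the normal one. Calcium is the right control, and my plan is the ordinary one.

1. I will prepare 140 mM NaCl and 10 mM HEPES at pH 7.2, with EGTA for the calcium-free solution, and make a series from about 0.1 to 100 µM free calcium.
2. I will patch cells carrying the rescue plasmid, cells carrying the parent plasmid, and untransfected cells on the same day.
3. After each excision, I will record the calcium-free baseline at +60 mV, apply 100 µM calcium briefly, and confirm that the current washes out.
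4. I will run the series and then repeat the top concentration to gauge rundown.
5. I will subtract the baseline and fit I = Imax/[1 + (EC50/c)^h], where c is free calcium and h is the Hill coefficient. I expect an EC50 near 1 µM for both plasmids.
6. I will pass the construct if it gives reversible calcium-activated currents that the untransfected patches lack.

One empty patch will tell me little. If the rescue patches are repeatedly silent while the parent works, I will look at transfection and expression.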